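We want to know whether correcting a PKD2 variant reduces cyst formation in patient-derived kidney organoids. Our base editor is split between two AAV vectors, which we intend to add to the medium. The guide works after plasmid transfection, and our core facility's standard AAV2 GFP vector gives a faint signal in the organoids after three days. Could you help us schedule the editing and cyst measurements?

Move to AAV6 and confirm delivery before scheduling the cyst experiment. Each cell needs both editor halves, so sparse delivery could make a useful correction look ineffective. AAV2 tends to reach only about a tenth of human renal cells even in monolayers, whereas AAV6 can reach the great majority and give fluorescence through most of an organoid.

First, compare the two capsids carrying the same reporter. Count cells in dissociated siblings, then give intact organoids 100,000 vector genomes per cell, one organoid per low-adhesion well. After three days, run flow cytometry against untreated controls. Organoid coverage is not well established, so also examine sections stained with LTL and for PODXL, and check the cells that form cysts.

Next, package both halves in the winner and choose the lowest adequate dose that leaves viability and injury markers unchanged. Include a non-targeting guide. Sequence the target and score cysts weekly for four or five weeks.

Even with broad GFP coverage, editing may take weeks and remain below a tenth. Unchanged cysts at that level would not show that correction is useless.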